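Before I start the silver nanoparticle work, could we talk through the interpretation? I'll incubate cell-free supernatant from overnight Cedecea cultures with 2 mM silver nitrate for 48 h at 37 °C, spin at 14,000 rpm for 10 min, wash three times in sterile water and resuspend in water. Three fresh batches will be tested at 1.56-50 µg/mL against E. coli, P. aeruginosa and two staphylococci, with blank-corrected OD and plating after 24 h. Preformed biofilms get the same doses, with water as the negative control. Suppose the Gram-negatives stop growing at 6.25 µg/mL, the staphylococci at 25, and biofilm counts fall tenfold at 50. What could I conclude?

You could conclude that your nanoparticles are antibacterial, with MICs of 6.25 µg/mL for these Gram-negatives and 25 for these staphylococci, and that 50 µg/mL reduces viable biofilm counts by about 90%.

Could leftover silver nitrate be doing the work? You start with about 216 µg/mL of silver. If each wash carries over roughly 5% of the liquid, three leave about 0.03 µg/mL at the original volume, before you dilute for dosing. Silver ions generally need something around a microgram per mL or more in broth, so that is far too little. The particles will also shed some ions, but fresh, washed stock should have only a small dissolved fraction, and release during the assay is largely how silver nanoparticles work. That activity is properly theirs.

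The fourfold difference fits the common pattern of staphylococci tolerating silver better, though it applies only to the strains tested. Your plating will show whether inhibition is also killing, using a 99.9% drop from the inoculum. The biofilm result is a partial reduction, with a tenth still viable.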